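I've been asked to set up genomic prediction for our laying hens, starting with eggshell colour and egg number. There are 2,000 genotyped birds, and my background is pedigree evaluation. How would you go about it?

I'd use single-step GBLUP, which is your existing animal model with pedigree and genomic relationships combined, so ungenotyped birds still contribute. BLUPF90 handles it well.

- Filter SNPs and birds at 95% call rate, drop SNPs with minor allele frequency below 0.01, and resolve parentage conflicts. Start with autosomes.
- Keep your current fixed effects and variance components initially. Use a repeatability model for shell colour, and split egg number into early and late periods, or use random regression for monthly records.
- Blend 95% genomic with 5% pedigree relationships, scaled to the same base. Analyse distinct lines separately.
- Mask the youngest generation's records and compare accuracy, bias and dispersion with pedigree BLUP.

Expect better accuracy for colour, which is more heritable. Prioritise genotyping candidate cockerels, since you can now rank full brothers.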